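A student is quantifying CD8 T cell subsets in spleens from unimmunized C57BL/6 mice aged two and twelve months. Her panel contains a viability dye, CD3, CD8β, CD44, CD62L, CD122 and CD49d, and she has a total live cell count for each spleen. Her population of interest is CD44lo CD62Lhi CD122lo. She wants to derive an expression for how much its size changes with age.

Ordinarily, one multiplies gate frequency by total cells, which misleads when a gate pools populations that age differently. The CD44hi CD122hi CD49dlo gate yields V + R, virtual memory cells plus Ly49+ regulatory cells, so recovering V requires Ly49 staining. Reports on that mixture vary, so check it when counting virtual memory cells.

Her gate, however, selects naive cells. The regulatory cells are CD44hi CD122hi, so R is effectively zero. Therefore, N = live splenocytes × the gate's fraction of live cells, and her fold change is mean N at twelve months divided by mean N at two.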